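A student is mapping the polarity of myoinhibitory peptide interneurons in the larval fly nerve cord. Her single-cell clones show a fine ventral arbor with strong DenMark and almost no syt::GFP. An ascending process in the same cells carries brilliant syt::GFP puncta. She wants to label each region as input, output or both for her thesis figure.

She should mark the ventral arbor as "input, synaptic output unresolved" and compare nsyb::GFP with peptide staining there.

**1. Why are the brilliant puncta an inadequate positive control?**

In peptidergic cells, syt::GFP can largely track dense-core vesicles. Detecting those in the ascending process does not show that it would detect small clusters of clear vesicles elsewhere.

**2. How should she read the added stains?**

Ventral nsyb::GFP puncta with DenMark but no peptide suggest both synaptic input and output. If every marker is present, peptide release is likely too. DenMark alone, after testing both vesicle reporters, supports input. She should discount weak, continuous signal along the primary neurite as probable transport.

**3. What would confirm output?**

She needs serial-section immunogold electron microscopy showing clustered clear vesicles or a dense bar opposite a postsynaptic thickening. This matters because the reporters' preferences are inferred from staining in a single cell class. A few such synapses would establish output without measuring its share, since peptide labeling misses many peptide-poor profiles.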